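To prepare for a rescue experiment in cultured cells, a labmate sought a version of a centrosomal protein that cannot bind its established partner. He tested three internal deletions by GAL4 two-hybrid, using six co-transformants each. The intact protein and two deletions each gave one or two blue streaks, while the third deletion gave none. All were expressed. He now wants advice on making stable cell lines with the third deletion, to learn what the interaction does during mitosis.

The cell lines will be interpretable only if this deletion really loses binding, and zero of six does not show that. Its exact 95% upper bound is a responding fraction of 39%. Authentic interactions can register in as few as 5–20% of colonies, a range in which six picks come up empty roughly a quarter to three quarters of the time. The deletion could be behaving just like the intact protein, and confirming expression does not settle the matter.

Before any cell work, he should measure the intact protein's fraction, p, using 100 individual colonies from plates without tryptophan and leucine. He should then test 50–100 per deletion, checking that the number is at least ln(0.05)/ln(1 − p), which gives a 95% chance of seeing a responder. The proposed nonbinder deserves the full 100. Bait with empty prey vector and prey with empty bait vector need matching numbers. Combining colonies to save plates would erase the fraction he needs.

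Each colony goes lightly onto two gridded plates. One selects only for the plasmids, and the other also lacks histidine and adenine and contains X-α-Gal. After three to five days, he should score everything in one sitting, recording patches that both grow and turn blue as a share of viable colonies.

Next he should compare each construct with its controls by Fisher's exact test, enlarge any borderline sample, and repeat with an independent transformation. A recurring excess indicates interaction even when most patches fail, and would disqualify the deletion. Zero of 100 would justify "not detected", with an upper bound of about 3%.

Finally, a pull-down with bacterially expressed proteins should check the assignments, because colony fractions do not measure affinity. Low response rates are sparsely documented and these statistics are general safeguards, so his own count for the intact protein is the best guide.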